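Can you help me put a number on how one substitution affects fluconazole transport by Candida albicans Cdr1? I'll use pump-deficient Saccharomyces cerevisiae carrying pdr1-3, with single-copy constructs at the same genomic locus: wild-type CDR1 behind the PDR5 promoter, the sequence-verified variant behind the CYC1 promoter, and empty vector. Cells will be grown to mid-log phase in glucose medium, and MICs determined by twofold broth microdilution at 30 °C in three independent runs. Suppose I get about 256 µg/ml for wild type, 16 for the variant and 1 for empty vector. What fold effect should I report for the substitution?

Let's start with the tempting arithmetic. We have 256 divided by 16, a sixteenfold drop in MIC, with the variant still sixteenfold above empty vector. To assign that drop to the substitution, we need the two strains to make comparable amounts of pump and deliver it to the plasma membrane.

Now we write the promoters beside those numbers. Wild type sits behind PDR5, which the hyperactive Pdr1-3 transcription factor drives very strongly. The variant sits behind CYC1, which is not a Pdr1 target, is much weaker, and is further repressed in glucose. Using one copy at the same locus does nothing to equalise them.

How big would that difference need to be? If resistance scales roughly with pump abundance, we need about sixteenfold less protein to explain the whole result. As a rough estimate, these promoters could differ by tenfold to a hundredfold under these conditions. We could therefore get an MIC of 16 from a perfectly normal pump, or even from a better one. The uncertainty of a twofold dilution series is small beside that. Nor can we reliably rescue the comparison by dividing by a western blot signal, since MIC need not be linear with abundance over such a range.

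So we should report no fold effect for the substitution from these strains. We can say that the variant retains some function, but the sixteenfold gap is confounded and probably largely reflects the promoters. Let's rebuild the variant behind the same PDR5 promoter, repeat the MICs, and check plasma membrane abundance and localisation, since the substitution itself could alter folding or trafficking. If surface levels match, we can report the new ratio as the effect on fluconazole resistance. A number for transport rate itself would need a direct efflux measurement normalised to surface pump.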